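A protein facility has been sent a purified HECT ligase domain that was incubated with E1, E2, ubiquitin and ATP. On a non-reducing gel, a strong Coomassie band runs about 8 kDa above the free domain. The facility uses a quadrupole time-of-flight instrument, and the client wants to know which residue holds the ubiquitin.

Most people would reduce, alkylate and search lysines, assuming that anything more fragile must perish anyway. But HECT domains carry ubiquitin on cysteine, so DTT would erase the answer.

Consider what makes a spectrum. The peptide available equals the starting amount multiplied by the fraction surviving each step. That product need only exceed the detection limit. Abundant thioesters and oxyesters can therefore remain identifiable after boiling, electrophoresis and in-gel trypsin digestion.

It follows that you should omit thiol reductants, digest the band, and allow 114.0429 Da on lysine, cysteine, serine and threonine. Skip iodoacetamide, whose double adduct matches that mass. Demand accurate precursors, site-defining fragments and absence without ATP.

Evidence for survival is narrow, so check this instrument with a charged E2 and its charged active-site serine mutant, processed identically.

The same product shows why scarce samples can fail, because heat and long alkaline incubations shrink the surviving fractions. Denature those samples in SDS at room temperature. If a site stays missing, consider Arg-C Ultra with Lys-C for 3 hours at pH 5 and 37 °C, checking its untested diglycine recovery on your standards.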